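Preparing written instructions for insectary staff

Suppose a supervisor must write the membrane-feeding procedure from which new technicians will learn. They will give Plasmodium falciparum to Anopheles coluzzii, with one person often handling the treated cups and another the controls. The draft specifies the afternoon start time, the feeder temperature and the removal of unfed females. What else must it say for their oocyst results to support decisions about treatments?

Every oocyst count comes from a cup that someone chose to cover or leave open. That choice matters because A. coluzzii held in dark enclosures around and throughout a falciparum feed show more frequent infection and more oocysts than normally lit ones, despite identical feeding times and no detectable difference in meal size. A technician who habitually covers the controls could create apparent blocking.

The procedure should therefore state: "Use the same lighting and containers for every group before, during and after feeding. If only one group was covered, mark the comparison as confounded and repeat it."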